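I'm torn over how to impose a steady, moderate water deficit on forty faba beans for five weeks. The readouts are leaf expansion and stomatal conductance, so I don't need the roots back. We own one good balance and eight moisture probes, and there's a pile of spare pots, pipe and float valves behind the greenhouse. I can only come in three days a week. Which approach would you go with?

I'd use the float valves to hold a constant water table below the pots, as in the Snow and Tingey method. Water rises through a porous column, and the distance it has to climb sets the deficit. That keeps working while you're away, whereas watering to weight three times a week gives drying and rewetting cycles that both your readouts would follow.

Stand each pot of about 2 to 3 litres on a pipe packed with floral foam, with firm contact throughout. Put nylon mesh of about 20 microns or finer across the pot base, because roots that reach the water will escape the treatment. With twenty plants per treatment, use four tanks of five plants for each, every tank with its own valve and a covered supply of dilute feed. The tank is then your true replicate.

If you use PVC pipe in place of the pots, line it with open-bottomed polyethylene tubing even though you don't need the roots. Bare pipe can stunt soybean in wick-watered sand and calcined clay. Faba bean may differ, so compare lined and unlined pipes before going without.

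Allow two weeks for a pilot, since the right depth depends on your foam, medium and weather. Try water tables about 5 cm below the pots for controls and 10, 15 and 25 cm for the deficit. Choose the one giving roughly 50 to 60% of control conductance without wilting. Establish all plants wet, then lower the level over several days.

Put one probe in a pot on each tank, and use the balance to check reservoir losses if they are small enough to lift. Cover the pot surfaces to limit evaporation and salt buildup. The deficit will tend to deepen as the plants grow, so review the levels weekly. Measure conductance at the same time each morning, on the youngest fully expanded leaf.

If the pilot won't hold steady, use 7 to 10 litre pots and water to weight at each visit, starting at about 50% of available water for the deficit and 85 to 90% for controls. The large volume softens the swings, and you should measure before watering. Drippers switched by your probes are also good if you have a logger and solenoid valves.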